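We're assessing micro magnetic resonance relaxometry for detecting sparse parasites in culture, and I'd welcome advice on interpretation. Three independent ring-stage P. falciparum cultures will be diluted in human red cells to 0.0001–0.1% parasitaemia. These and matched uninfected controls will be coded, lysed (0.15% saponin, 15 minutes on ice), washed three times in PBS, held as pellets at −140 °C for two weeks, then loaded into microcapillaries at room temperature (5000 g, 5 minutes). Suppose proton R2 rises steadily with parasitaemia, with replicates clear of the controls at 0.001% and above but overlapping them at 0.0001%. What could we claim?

I'll begin with what R2 responds to, which here is mainly water protons diffusing past paramagnetic material. Hemozoin is the intended source. Rings contain little of it, but saponin releases the host haemoglobin while leaving parasites and their crystals to be pelleted, so a small signal is concentrated and most of the background is removed.

What else could raise R2? Residual haemoglobin could, particularly if it oxidises to methaemoglobin. But even at 0.1% parasitaemia, 99.9% of the cells are uninfected, so every tube starts with essentially the same haemoglobin and membrane load. If the parasites contributed nothing, I would expect a flat, scattered series overlapping the matched controls. Carryover would have to track the dilution across three coded culture series to mimic this result, which is unlikely. It more plausibly contributes to the scatter that hides the lowest level.

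I also wonder about freezing and thawing, which can rupture membranes and change how a pellet packs. Hemozoin, however, is a stable crystal whose iron is already ferric, and chemistry is effectively arrested at −140 °C. The washes come before freezing, so they can't carry away crystals released on thawing, and the controls undergo the same storage. Absolute R2 might differ somewhat from that of fresh material, but I see no credible way for that shift to create the graded response.

I would claim that this protocol detects cultured ring-stage P. falciparum down to 0.001% parasitaemia, the lowest tested level that separated from controls, with R2 increasing up to 0.1%. That is one infected cell in 100,000, or roughly 50 parasites per microlitre at a normal red cell count. Detection was not achieved at 0.0001%, so the limit probably lies between those two levels. The claim applies to lysed, frozen culture samples at your input volume, and intermediate dilutions would locate the limit more closely.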